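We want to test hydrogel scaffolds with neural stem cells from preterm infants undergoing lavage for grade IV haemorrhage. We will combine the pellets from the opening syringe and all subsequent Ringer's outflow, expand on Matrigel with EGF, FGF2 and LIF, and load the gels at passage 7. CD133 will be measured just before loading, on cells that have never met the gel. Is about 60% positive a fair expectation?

**Best answer:** People will warn that hydrogels can drive differentiation, but that cannot affect a count made before loading.

What can affect it is merging the first drainage of a space with its later washes. The drainage probably carries off cells that have been collecting there, so adding washes may enlarge the harvest while lowering its quality.

Your opening syringe alone should give around 60% at passage 3, and stay similar at passage 7. The outflow alone gives about 25% at passage 3, so don't count on the medium to select its way back. A mixture will probably come in below 60%, by an amount that depends on what each pellet contributes. You could end up judging scaffolds on a largely CD133-negative population while calling it stem cell rich.

Leave the pellets uncombined. Have the opening syringe filled and capped before irrigation, spin it at 370 × g for 10 minutes, and grow your scaffold cells from that alone. Build numbers by passaging at 12,000 cells/cm², allowing about four days per doubling. Any lavage that you keep as a backup belongs in its own flask.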